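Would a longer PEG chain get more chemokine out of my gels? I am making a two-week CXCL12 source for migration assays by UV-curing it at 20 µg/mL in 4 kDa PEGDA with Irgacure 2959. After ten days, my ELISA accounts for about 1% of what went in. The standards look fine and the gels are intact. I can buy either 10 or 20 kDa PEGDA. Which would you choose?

I would keep your present polymer and add the chemokine to finished gels. A flat curve looks like trapping, but illuminated initiator can erase a dilute protein's ELISA signal, and wider pores cannot undo that. Radical damage or tethering is the likely explanation, although it is unproven. You can check by assaying CXCL12 illuminated with and without Irgacure. Do not count on albumin for protection.

Make protein-free gels from 10% PEGDA, 0.5% initiator and 5% 3-sulfopropyl acrylate potassium salt (SPAK), curing for ten minutes without oxygen. Give them five days in PBS at 37 °C, followed by sterilisation and three rinses. Next, incubate them for a day at 37 °C in five cast volumes of CXCL12, starting around 2 µg/mL. Measure depletion against a tube with no gel, and express cumulative release relative to that uptake.

SPAK's sulfonates should slow a basic protein like yours, but weeks of delivery have been shown only for IL-4. Tune dose through the soak and duration through SPAK, then confirm that late samples still drive migration.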